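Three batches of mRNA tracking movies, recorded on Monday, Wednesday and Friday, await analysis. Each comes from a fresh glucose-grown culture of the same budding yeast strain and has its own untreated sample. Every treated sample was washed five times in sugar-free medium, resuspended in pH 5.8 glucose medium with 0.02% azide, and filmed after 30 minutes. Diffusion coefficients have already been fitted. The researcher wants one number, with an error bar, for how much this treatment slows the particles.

The usual approach averages equal-dose replicates, which fails when deliveries differ: direct azide addition slows mRNPs about twice as much as dosing after a sugar-free wash, possibly through stronger acidification. Here, every batch received the same wash and dose, so that problem is absent.

Each day's treated coefficient is its untreated coefficient multiplied by (1 − S), where S is the fractional slowing. Rearranging gives S = 1 − K(treated)/K(untreated). All three days estimate the same quantity, so average their S values, report the standard deviation divided by √3 as the standard error, and state the protocol.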